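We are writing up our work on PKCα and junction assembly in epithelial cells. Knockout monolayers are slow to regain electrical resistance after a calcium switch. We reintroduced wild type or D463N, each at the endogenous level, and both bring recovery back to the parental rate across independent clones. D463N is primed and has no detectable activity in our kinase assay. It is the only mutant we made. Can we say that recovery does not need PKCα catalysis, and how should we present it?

Yes, you can. Relying on one inactive mutant causes trouble when it fails to rescue, because weak ATP binding or altered conformation could have removed other functions too. Yours rescues at endogenous abundance without exceeding wild type, so it evidently retains what recovery needs. You do not need another substitution or ATP titrations for this claim.

Plot parental, knockout and both rescued lines together, with the expression blot and activity assay. Limit the conclusion to these conditions. Results with such mutants vary across laboratories, so recheck rescue before extending it to another cell type.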